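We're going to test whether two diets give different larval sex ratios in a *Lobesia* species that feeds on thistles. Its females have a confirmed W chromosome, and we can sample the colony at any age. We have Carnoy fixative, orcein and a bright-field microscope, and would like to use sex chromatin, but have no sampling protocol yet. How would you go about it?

Some moths lack a W altogether, but your karyotype disposes of that concern. The open issue is when to look. Any present-or-absent test assumes that the trait is on show at the time of sampling, and traits that alter as tissues mature can break that assumption unnoticed.

If your females lose their visible W body with age, a diet that merely speeds growth could seem to produce more males on a fixed sampling day. In *L. botrana*, the body is clear in third instars, tiny or absent in large fifth-instar nuclei, and fragmented in adults. Close relatives differ, so yours needs checking, but until then a cleanly stained late negative isn't a proven male.

Sample both diets at about the third instar. Fix the Malpighian tubules briefly, stain with 1.5% lactic acetic orcein, and examine many nuclei each. First score independently sexed larvae of that stage blind: if the method is suitable, females should reliably show a body and males none. For older larvae, look for testes or ovaries.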